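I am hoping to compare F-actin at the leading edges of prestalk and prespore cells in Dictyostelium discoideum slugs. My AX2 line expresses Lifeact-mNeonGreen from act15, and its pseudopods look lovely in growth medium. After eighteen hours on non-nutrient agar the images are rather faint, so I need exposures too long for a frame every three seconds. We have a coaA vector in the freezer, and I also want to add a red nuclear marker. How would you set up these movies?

Most people would swap the promoter first, assuming that act15 winds down in development. Although coaA makes slug expression more uniform, it will not fix the likely cause. Your fusion ends with mNeonGreen's free C-terminus, an arrangement that can cost most of the signal in slugs, possibly through degradation.

Turn the fusion around so that it reads mNeonGreen, linker, Lifeact, stop codon. Lifeact accepts a tag on its N-terminus, and this order holds its brightness better.

Experience differs between labs, so verify the improvement in your AX2. Image both orders beside an Achilles fusion, matching vector, promoter and acquisition settings. Achilles stays bright through development, but its pairing with Lifeact needs validating too. Sample the tip and rear of roughly ten undiluted slugs per line, subtract background, and express median slug intensity as a fraction of the growing-cell median. Reject a construct that falls far short of Achilles, and confirm the actin pattern with phalloidin.

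For nuclei, choose mScarlet-I, since mCherry can aggregate in slugs. Dilute with unlabeled cells for your movies only after whole slugs look right.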